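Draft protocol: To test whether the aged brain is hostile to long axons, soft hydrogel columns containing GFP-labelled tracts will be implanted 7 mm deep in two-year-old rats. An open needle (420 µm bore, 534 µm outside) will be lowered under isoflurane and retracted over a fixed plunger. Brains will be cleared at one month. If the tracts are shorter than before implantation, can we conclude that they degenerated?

Comments: Between your two measurements, the specimen rides inside something shaped like a punch. Punches take in what they pierce, at the expense of anything soft already in them. Brain can enter even this bore and compress the tract against the plunger, so you could count surgical shortening as degeneration. Exclude that first, and include young hosts before blaming age.

1. Heat-seal polyurethane tubing (559 µm inside), trim the seal to 0.5 mm, and slit it three times lengthwise.
2. Confirm in gel that it stays shut until gently pulled.
3. Slide this sheath, sterile, over the loaded needle and lower it through opened dura.
4. Fix the needle, pull the sheath up to tear it, and retract both over the stationary plunger.
5. Euthanise a few rats immediately, and check cleared 2 mm slabs for axons spanning the lumen.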